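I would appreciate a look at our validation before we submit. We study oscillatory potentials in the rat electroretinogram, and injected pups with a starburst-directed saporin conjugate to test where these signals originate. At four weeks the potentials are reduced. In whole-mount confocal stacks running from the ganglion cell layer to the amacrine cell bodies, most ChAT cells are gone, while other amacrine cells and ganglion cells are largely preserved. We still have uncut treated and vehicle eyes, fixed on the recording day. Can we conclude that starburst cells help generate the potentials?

Your stacks stop at the amacrine cell bodies, short of the horizontal cells on the far side of the inner nuclear layer. A starburst immunotoxin can deplete those cells as badly as its target, because uptake and vulnerability in a developing eye need not follow antibody staining. Healthy neighbors therefore say little about them. Horizontal cells also shape the signals passed to the inner retina, so their loss could matter to your recording.

This concern rests on limited evidence from ferrets, and rats may differ. Your uncut eyes can answer the question.

1. Prepare vertical sections through the full retinal thickness, at equal distances from the optic disc in both groups.

2. Establish marker patterns in vehicle eyes. Calbindin is the usual horizontal cell marker in rats. Do not assume that calretinin will serve as it does in ferrets.

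3. Label sections for calbindin, ChAT and Brn3a, adding DAPI to measure thickness.

4. Keep separate tallies for horizontal, starburst, calbindin-positive amacrine and ganglion cells, judging by depth and morphology. The horizontal cell tally matters most, and merging it with other calbindin cells would dilute any loss.

5. Express counts per millimeter, with one value per rat. Work out 1 − (treated density / vehicle density) for each class and compare it with the starburst value. Look at the size and uncertainty of each loss, since a drop of a quarter can be nonsignificant in small groups.

6. Check any unexpected deficit with a second marker validated in rat, because surviving cells may simply express less calbindin.

If the other classes hold up, your interpretation is much stronger. If horizontal cells are substantially reduced, or you submit without counting them, write that the conjugate reduced oscillatory potentials and that the role of starburst cells is unresolved. A mixed lesion would call for a separate, more selective manipulation to establish that role.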